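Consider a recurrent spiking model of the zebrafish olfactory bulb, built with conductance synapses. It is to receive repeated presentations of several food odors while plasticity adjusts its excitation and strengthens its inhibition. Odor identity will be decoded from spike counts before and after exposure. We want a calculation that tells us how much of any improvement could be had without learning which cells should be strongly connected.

Build a never-trained random network with the trained network's final balance. Its scaling follows from how synapses deliver charge.

A conductance with peak G and exponential decay time τ has time integral Gτ. Near rest, it delivers charge of magnitude Gτ|V_rest − E|, where E is its reversal potential. Taking G as the mean peak including weights gives

g = (G_i τ_i |V_rest − E_i|) / (G_e τ_e |V_rest − E_e|).

Since g is proportional to inhibitory weight, drawing fresh initial weights and multiplying the inhibitory ones by g_final/g_initial reproduces the final balance with nothing learned. Leave plasticity off.

Present the same odors to all three networks, fit individual readouts, and average held-out accuracy A over several seeds. Provided training helps, the recovered fraction is

(A_matched − A_initial) / (A_trained − A_initial).

Freezing and shuffling cannot supply this fraction. In integrate-and-fire simulations classifying three stimuli near ceiling, with inputs strongly favoring plasticity, shuffled accuracy falls to chance while the fraction is close to one. A bulb model may differ, so calculate its own fraction and report that share as not requiring learned connectivity.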